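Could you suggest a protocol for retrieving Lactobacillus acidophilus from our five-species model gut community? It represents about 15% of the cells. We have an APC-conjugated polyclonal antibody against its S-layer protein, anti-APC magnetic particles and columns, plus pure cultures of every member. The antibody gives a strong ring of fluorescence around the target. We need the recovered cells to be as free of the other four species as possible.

Other bacteria can stick to L. acidophilus and follow it onto the magnet, even when the antibody is specific. Column washes leave them attached, so the key step is a short trypsin treatment between bead binding and separation. It can detach them without costing you fluorescence or capture.

1. Incubate the cells with antibody for 15 minutes at room temperature, then wash, spinning at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and leave for 15 minutes at 4 °C.
3. Wash in magnetic separation buffer with the same spin. Draw off all the liquid, because leftover serum inhibits trypsin.
4. Suspend the cells in about 500 µL of 0.25% trypsin-EDTA and hold at 37 °C for 15 minutes.
5. Apply them to a conditioned column in the magnet. Save the flow-through and wash three times with separation buffer.
6. Take the column off the magnet and elute your target in 500 µL buffer.

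Experience with this is limited to one strain and one antibody, so divide your first labelled sample and omit trypsin from half. Examine both flow-throughs and eluates by cytometry, and look for the fluorescent ring under the microscope. Set gates with your pure cultures, since a polyclonal can dimly stain up to roughly one non-target cell in seven.

You want fewer non-fluorescent events in the treated eluate, with similar target recovery. If you lose target, reduce the digestion time. Finally, plate and sequence the eluate, because the cytometer counts a target and its attached neighbour as a single positive.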